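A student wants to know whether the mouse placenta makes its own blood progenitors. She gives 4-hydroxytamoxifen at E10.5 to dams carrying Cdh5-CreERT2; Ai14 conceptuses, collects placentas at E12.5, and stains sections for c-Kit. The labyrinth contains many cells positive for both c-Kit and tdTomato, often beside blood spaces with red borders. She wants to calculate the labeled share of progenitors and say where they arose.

**1. The usual approach scores red, c-Kit-positive cells as labeled progenitors. Why does that overcount?**

Sinusoidal trophoblast giant cells strongly express c-Kit, and this pulse labels them too. It also labels MCT1-positive syncytiotrophoblast I, while sparing MCT4-positive syncytiotrophoblast II. Red borders therefore surround maternal blood as well as fetal vessels, where most endothelium is labeled.

**2. How should she count?**

She should require c-Kit, nuclear RUNX, and a position inside a fetal vessel, without consulting tdTomato. Endomucin or CD34 on adjacent sections identifies those vessels. Confocal imaging with both MCT1 and MCT4 locates the trophoblast signal, which MCT4 alone would miss. She then divides red qualifying cells by all qualifying cells. About 70% is a reasonable expectation, although support is limited and her own counts should decide.

**3. Does labeling prove a placental origin?**

It does not, because the pulse also marks aortic endothelium, whose progeny could arrive through the circulation. Hoxa13-Cre provides a useful comparison. It marks allantoic derivatives, including virtually all placental endothelium, but almost no placental hematopoietic progenitors.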